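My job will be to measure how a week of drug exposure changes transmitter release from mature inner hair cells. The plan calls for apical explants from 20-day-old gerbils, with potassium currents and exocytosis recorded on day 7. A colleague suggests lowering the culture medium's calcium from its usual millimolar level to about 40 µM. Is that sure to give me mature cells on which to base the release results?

No, it is not sure to. Low calcium retains fast BK current longer in these explants, but permanent retention is not established, and it may disturb the very release I want to measure.

I still need to act. Millimolar calcium suppresses the resting transducer current that helps maintain BK, and BK disappears by about day 5. On day 7, I would have recordable cells with a large slow current and could mistake them for mature ones. The immature inward rectifier I_K1 can also return, on thinner evidence, and I cannot count on low calcium to prevent that. Drug versus vehicle would remain a valid comparison in ordinary medium, but it would concern regressing cells.

I will therefore check the preparation before adding any drug.

1. I will keep explants at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% serum and 10 µg/ml ampicillin.
2. I will buffer one set to about 40 µM calcium with 2.2 mM HEDTA and watch its adhesion, which may suffer.
3. I will give another set 40 mM potassium with 1.3 mM calcium. That delays BK loss less effectively, but gives me an alternative if low calcium spoils release.
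4. I will include acute tissue and untreated day-7 cultures, recording every group in the same 1.3 mM calcium bath.
5. I will read BK near −25 mV at 1.0 ms and look for I_K1 with hyperpolarising steps from −64 mV.
6. I will compare exocytosis with that of acute cells, because keeping BK does not show that the synapse is preserved.

If low calcium preserves both the mature currents and release, I will run the drug experiment in it. Otherwise, I will use high potassium if it passes those checks, or shorten the exposure. If no culture condition passes, I will use acute tissue and limit my question to short-term drug effects.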